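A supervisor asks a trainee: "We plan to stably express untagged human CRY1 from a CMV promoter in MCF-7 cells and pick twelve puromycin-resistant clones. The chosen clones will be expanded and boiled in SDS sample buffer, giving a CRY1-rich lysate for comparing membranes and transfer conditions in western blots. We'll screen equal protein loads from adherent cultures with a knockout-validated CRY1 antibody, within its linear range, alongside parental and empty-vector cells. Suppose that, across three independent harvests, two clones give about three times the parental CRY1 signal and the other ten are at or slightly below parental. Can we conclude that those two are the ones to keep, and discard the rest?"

What I need from these clones is a lysate with plenty of CRY1 in it, so I should judge the screen against that use. The antibody is knockout-validated, the loads are equal and the signal is in the linear range, so I can take the threefold difference as a real difference in CRY1 protein.

Could I be discarding clones that do express the transgene? CRY1 represses CLOCK–BMAL1 and hence its own endogenous gene, so modest transgene expression might displace native protein and leave the total near parental. With untagged CRY1, I couldn't tell. Equally, the two high clones might owe some of their signal to clonal variation in the endogenous gene. Either would matter for a study of CRY1 function, but a membrane binds the protein the same way whichever gene produced it. The total is what I want, and it is what I measured.

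Could the two have been caught at a circadian peak, or just be lucky blots? That is hard to sustain across three independent harvests, especially with no deliberate synchronisation and ten other clones sitting near parental. Two out of twelve is also an unremarkable yield, since puromycin selects for resistance and doesn't guarantee expression of the accompanying gene.

The most plausible later disappointment is CMV silencing during expansion. But the signal has held over repeated harvests, I would have two clones, and I only need to grow enough for a batch of lysate. Even some decline would not bias a comparison of membranes or transfer conditions, because every condition receives the same lysate. Keeping ten clones with no enrichment would offer no protection anyway. Threefold is modest, but the parental band is already measurable, so it should be ample.

I see little risk in the obvious reading. I would keep those two, discard the other ten, and expand and lyse as planned.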